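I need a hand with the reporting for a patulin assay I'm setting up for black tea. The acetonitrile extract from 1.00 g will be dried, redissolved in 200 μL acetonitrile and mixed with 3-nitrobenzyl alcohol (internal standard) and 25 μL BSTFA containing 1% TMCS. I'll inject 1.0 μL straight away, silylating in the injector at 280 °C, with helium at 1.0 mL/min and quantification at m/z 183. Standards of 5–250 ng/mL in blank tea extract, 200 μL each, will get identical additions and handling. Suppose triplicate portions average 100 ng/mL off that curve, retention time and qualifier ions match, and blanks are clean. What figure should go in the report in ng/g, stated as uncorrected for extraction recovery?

I'll start with what the curve represents. The standards are defined by their concentration in 200 μL before additions, and the sample is also in 200 μL at that point. Both then receive the same internal standard and BSTFA, so that dilution cancels and I shouldn't use 225 μL or more in the calculation.

Could the brief passage through the injector leave silylation incomplete? It could, but patulin has just one hydroxyl to derivatise, the reagent is in large excess, and standards pass through the same inlet. A low yield would cost sensitivity without biasing the result. To shift the answer, conversion would have to differ systematically between samples and standards. The internal standard is also silylated, so it should partly track variation between injections, and 100 ng/mL is well above the bottom of the curve.

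The remaining possible difference is the matrix, since tea components consume reagent and mask active sites in the liner. Preparing standards in blank tea extract deals with this, provided that extract has the same strength, 1.00 g of tea per 200 μL. I see nothing suggesting otherwise. Extraction losses don't cancel, because the standards are spiked afterwards, but the report explicitly leaves those uncorrected.

That gives me 100 ng/mL × 0.200 mL = 20 ng, from 1.00 g of tea. I'd report 20 ng/g patulin (20 μg/kg), as the mean of three portions, uncorrected for extraction recovery.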